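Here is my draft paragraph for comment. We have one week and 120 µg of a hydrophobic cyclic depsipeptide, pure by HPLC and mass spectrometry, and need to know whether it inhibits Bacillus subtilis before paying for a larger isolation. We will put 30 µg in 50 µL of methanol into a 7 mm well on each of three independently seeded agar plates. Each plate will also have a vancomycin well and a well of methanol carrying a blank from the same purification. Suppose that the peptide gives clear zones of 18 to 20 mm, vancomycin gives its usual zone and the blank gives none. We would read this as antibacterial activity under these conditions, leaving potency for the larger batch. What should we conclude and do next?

What could make a clear zone of that size misleading? Agar diffusion works best for water-soluble antibiotics, and this peptide is hydrophobic, so it might precipitate or stay near the well. But that would shrink a zone or hide activity. In the result I am asked to suppose, inhibition extends about six millimeters beyond the well's edge, so enough material has evidently traveled. Poor diffusion would complicate a negative result or a potency comparison with vancomycin, and the draft relies on neither.

I wonder next about the methanol, since 50 µL is a fair amount. The blank puts the same solvent on the same plates and gives no zone. It also comes from the same purification, which makes residual acid or column contaminants an unlikely explanation.

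Could a very potent trace compound have traveled with the peptide? HPLC and mass spectrometry cannot exclude that absolutely, but nothing here points to it, and chasing it would use scarce material on a question that the larger batch can answer better. The peptide might also act as a surfactant. Yet if it stops growth by damaging membranes, that is still antibacterial activity, and no claim about mechanism or selectivity is being made.

A faulty lawn does not survive as an explanation either. Three independently seeded plates agree, and vancomycin behaves normally. The amounts also work, with 90 µg used and 30 µg left, and overnight incubation fits easily within the week.

I cannot find an objection that changes the decision, and I am confident that the paragraph claims only what this result would support. I would conclude that the purified peptide inhibits Bacillus subtilis at 30 µg per well under these conditions. I would run the test as written and, given those zones, pay for the larger isolation, leaving minimum inhibitory concentrations until that material arrives.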